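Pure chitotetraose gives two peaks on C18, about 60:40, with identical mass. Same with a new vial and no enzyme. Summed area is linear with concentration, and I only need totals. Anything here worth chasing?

No, these are almost certainly the alpha and beta anomers. The reducing end interconverts slowly enough for C18 to separate them, and 60:40 is about the usual equilibrium ratio for chitin oligosaccharides, with alpha the larger.

Keep summing both peaks, integrating standards and samples the same way and including any raised baseline between them. Shorter oligomers will split too, so check that neighbouring pairs don't overlap in digests. Fresh digests may show a different ratio, which won't affect your totals.

If integration ever gets awkward, a warmer column, within its rated limit, helps merge the pair.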